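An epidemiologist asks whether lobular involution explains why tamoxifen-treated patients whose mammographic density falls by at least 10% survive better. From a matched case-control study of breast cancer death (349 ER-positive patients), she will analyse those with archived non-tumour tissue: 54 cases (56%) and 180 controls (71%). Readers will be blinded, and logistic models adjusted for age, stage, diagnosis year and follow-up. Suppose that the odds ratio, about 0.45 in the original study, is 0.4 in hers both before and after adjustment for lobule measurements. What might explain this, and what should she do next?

An unchanged odds ratio suggests that involution, as measured, explains little of the association. Could losing more cases than controls undo that reading? Unequal sampling fractions alone cancel out of an odds ratio. Bias requires tissue availability to depend on density decline differently in cases and controls, and her 0.4 closely reproduces the original 0.45. Both of her models also use the same patients.

The reading therefore holds. Density decline may instead reflect effective tamoxifen exposure or stromal change, which lobules sampled before treatment would not capture. She should report no evident attenuation, with a bootstrap interval given only 54 cases, then examine adherence, tamoxifen metabolites and stromal features.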